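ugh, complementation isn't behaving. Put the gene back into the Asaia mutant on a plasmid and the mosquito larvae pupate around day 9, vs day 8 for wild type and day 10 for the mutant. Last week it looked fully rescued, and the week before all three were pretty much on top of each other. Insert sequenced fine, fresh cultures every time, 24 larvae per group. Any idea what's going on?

Most likely this is variation between runs. Wild type and mutant didn't separate one week, so complementation may be fine, and daily scoring barely resolves a one-day gap.

Get that gap reproducible first. Use larvae hatched within a few hours, one per well, with one food batch, matched CFU of washed cells and rotated plate positions. Score twice daily across three independent runs, analyzing run as a block. If the gap stays small, try less food or a much lower inoculum that still works for wild type, and check that germ-free controls arrest. A heavy dose can hide a metabolic defect in E. coli and might do the same in Asaia.

Plasmid loss is the next suspect, so plate late larvae with and without antibiotic, and give both other strains the empty vector to control for burden. If the plasmid is lost or rescue stays partial, use a chromosomal copy with its native promoter.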